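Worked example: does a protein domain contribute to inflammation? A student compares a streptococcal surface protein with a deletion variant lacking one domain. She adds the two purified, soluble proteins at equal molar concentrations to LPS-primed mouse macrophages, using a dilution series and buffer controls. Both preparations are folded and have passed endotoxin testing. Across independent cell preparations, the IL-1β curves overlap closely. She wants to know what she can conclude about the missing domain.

Curves like these arise when primed macrophages sense a stimulus, process their stored IL-1β precursor, and release the mature cytokine. The amount released reflects both the potency of the stimulus and the dose the cells encounter.

With whole bacteria, that dose can be uncertain. A deletion may change how readily an organism is engulfed, particularly after coating with serum. If engulfed organisms drive release, a larger internal population can compensate for weaker activity, so such experiments need uptake measurements backed by a verified block or matched loads.

This student, however, added soluble purified proteins. There are no bacteria to engulf, and she set the dose directly in molar units. The ordinary comparison is therefore appropriate.

She should subtract the buffer background, plot IL-1β against log concentration, and estimate the difference between variants with a confidence interval, pairing by cell preparation. Provided that both respond above background, the series includes concentrations below saturation, and the interval is narrow around zero, she can report that deleting the domain has no detectable effect on this protein's activity over the tested range.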